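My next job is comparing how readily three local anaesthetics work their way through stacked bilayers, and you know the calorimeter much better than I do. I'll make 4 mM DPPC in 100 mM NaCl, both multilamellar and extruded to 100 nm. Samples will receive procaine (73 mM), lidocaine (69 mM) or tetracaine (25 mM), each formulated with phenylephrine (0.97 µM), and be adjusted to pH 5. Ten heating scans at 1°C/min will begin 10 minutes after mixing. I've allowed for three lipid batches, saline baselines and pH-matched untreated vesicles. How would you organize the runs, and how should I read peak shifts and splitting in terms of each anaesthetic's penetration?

Phenylephrine is missing from your untreated vesicles, so could it shift the melting? At 0.97 µM, that's one molecule per roughly 4,000 lipids. Even fully partitioned, it would move the transition by only around a hundredth of a degree, so you can attribute the shifts to the anaesthetics.

For each batch, I'd run saline, untreated vesicles, then the drugs in randomized order, mixing each sample freshly and keeping cooling and waiting times identical, since crossing the transition speeds permeation.

Expect the main peak near 41°C to move downward. The extruded vesicles show roughly where accessible bilayers melt with each drug. In multilamellar samples, a shifted peak beside an unshifted one suggests exposed outer layers and unreached inner ones. Plot the unshifted peak's share of the area against scan number: faster loss means faster penetration, and one fully shifted peak from the outset means equilibration was too quick to resolve. Splitting that persists in extruded vesicles too suggests coexisting domains.

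Shift size reflects partitioning and dose, so rank penetration, at these concentrations, by how quickly the peaks converge.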